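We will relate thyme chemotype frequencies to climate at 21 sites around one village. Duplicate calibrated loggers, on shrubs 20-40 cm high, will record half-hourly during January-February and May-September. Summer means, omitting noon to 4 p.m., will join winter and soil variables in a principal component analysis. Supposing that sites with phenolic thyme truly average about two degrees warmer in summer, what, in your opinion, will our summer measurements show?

I first think about where air temperature measurement comes from: shaded, ventilated instruments well above the ground. It relies on the sensor being at the temperature of the surrounding air. A logger on a low shrub can also be warmed by sunshine and hot stones, and neither calibration nor duplication would expose that. Dropping the early afternoon removes much of the worst heating, though morning and evening sun remain. To erase a two-degree contrast, loggers at non-phenolic sites would need roughly five degrees more solar heating than the others throughout some eight retained sunny hours. With similar mounting in open thyme vegetation, that seems unlikely. If phenolic sites are barer, the error would somewhat enlarge the contrast. Small ventilated shields are a sensible protection, and the low height suits the question because that is where thyme lives.

Next I wonder whether omitting the hottest hours could change which sites look warm. Only four hours of 24 are lost. If the true daily difference is two degrees and there is no difference in those four hours, the retained difference is 2.4 degrees. If the afternoon difference is as much as four degrees, it is 1.6. For the contrast to disappear, phenolic sites would have to be twelve degrees hotter in that window and no warmer otherwise, which is implausible around one village. Sites with nearly equal means might swap places, but the groups should not.

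I therefore expect your measurements to show the phenolic sites about two degrees warmer, roughly 1.5 to 2.5. The absolute means will be a little lower than full-day means from the same loggers, so describe them as means at plant height excluding noon to 4 p.m. They are suitable for the principal component analysis as planned.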